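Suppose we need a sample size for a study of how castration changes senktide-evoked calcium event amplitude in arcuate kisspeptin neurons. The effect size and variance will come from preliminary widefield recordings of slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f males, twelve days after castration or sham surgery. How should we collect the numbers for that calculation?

At fixed exposure and gain, signal is F = kIB(1 + r), where k is constant, I is illumination, B is resting brightness and r is ΔF/F0. Castration raises B severalfold despite the constitutive promoter, and strengthens senktide responses. At equal I, peaks may therefore clip, distorting both effect size and variance.

Equal baselines require I proportional to 1/B, so triple the brightness calls for a third of the light.

Pilot both groups with the strongest stimulus. If no setting serves both, match baselines through I, keeping their 90th percentile below 20,000 of 65,535, and calculate sample size from those recordings.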